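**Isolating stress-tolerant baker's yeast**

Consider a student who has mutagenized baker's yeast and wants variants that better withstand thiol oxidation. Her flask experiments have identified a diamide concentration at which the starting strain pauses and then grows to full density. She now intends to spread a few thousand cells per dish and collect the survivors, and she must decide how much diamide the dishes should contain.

The dishes need their own calibration, because diamide can abolish colonies at doses a liquid culture outgrows. Crowded cells probably exhaust it together, while diffusion continually resupplies it to scattered ones. Using the intended inoculum and pretreatment, test fresh plates at zero and at closely spaced doses around one tenth of the flask concentration. Choose one giving discrete colonies without weak satellites. Halving that dose may admit background, and doubling it may prevent all growth. The tenfold guide comes from Bacillus subtilis, so shift the range if yeast responds differently.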